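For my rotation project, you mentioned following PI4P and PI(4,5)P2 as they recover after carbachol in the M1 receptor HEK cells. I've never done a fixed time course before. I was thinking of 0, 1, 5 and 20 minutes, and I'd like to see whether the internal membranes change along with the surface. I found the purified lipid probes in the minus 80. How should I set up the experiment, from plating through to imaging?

Stain surface and internal pools on the same coverslip. Unlike anti-PI4P antibody, purified SNAP-P4C shows plasma membrane, Golgi and endosomes together in cold saponin.

- Plate on poly-L-lysine for 60% confluence the next day.
- Give 100 µM carbachol at 37°C, then 10 µM atropine at 1 minute to start recovery. Keep your times, adding 2 minutes. Stagger starts and stop with equal volumes of warm double-strength fixative.
- Fix for 20 minutes at room temperature in 4% formaldehyde/0.2% glutaraldehyde (final), then quench (50 mM ammonium chloride).
- Stain on ice for 45 to 60 minutes in PIPES buffer with 5% BSA, 0.5% saponin and 500 nM each of differently labelled P4C and PLCδ1 PH, for PI(4,5)P2.
- Wash cold, then postfix in 2% formaldehyde, starting on ice.
- Take confocal stacks at constant settings, including no-probe controls. Compare each compartment with its own time zero.

First, check the probes' domains, tags and dyes, and titrate them on unstimulated cells, confirming that all three PI4P pools show.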